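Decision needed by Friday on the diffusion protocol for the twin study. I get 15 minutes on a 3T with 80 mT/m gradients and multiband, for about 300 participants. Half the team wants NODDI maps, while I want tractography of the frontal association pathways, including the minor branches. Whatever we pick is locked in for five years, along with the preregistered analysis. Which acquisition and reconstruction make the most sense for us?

Choose a three-shell acquisition, with multi-shell, multi-tissue constrained spherical deconvolution (CSD) for tracking and NODDI fitted to the same data. Fifteen minutes is enough for both.

1. Acquire 1.8 mm isotropic voxels with multiband 3, partial Fourier 6/8 and no in-plane acceleration. Aim for a TR near 3.5 s and a TE under 90 ms, identical across shells.

2. Use 30 directions at b = 1000, 60 at 2000 and 90 at 3000 s/mm², plus about 14 b = 0 volumes. The top shell helps most with minor crossings. Interleave the shells so that interrupted scans remain usable.

3. Add four reverse phase-encoded b = 0 volumes. The total is about 12 to 13 minutes with calibration. I assume your T1 has its own slot.

4. Apply denoising, Gibbs correction, topup and eddy with outlier replacement and slice-to-volume correction. Save phase images too, for complex denoising.

5. Run CSD in MRtrix with group-average responses and mtnormalise, then iFOD2 with predefined inclusion and exclusion regions. Start with a cutoff near 0.05. TractSeg is a reproducible alternative for major bundles, including the three superior longitudinal fasciculus branches, but smaller ones need your own rules.

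6. Fit NODDI with AMICO, and tensors using only b = 0 and 1000.

Move to 2 mm if the top shell is too noisy. I would choose 1.5 mm with b = 1500 and 3000 only if short U-fibers are the priority, accepting lower signal. For children or restless participants, two shorter runs are easier to repeat.

Before Friday, try to scan two or three volunteers and confirm that your smallest branches appear. Anterior cingulate routes to the insula and ventrolateral prefrontal cortex are easily lost where they cross the large front-to-back bundles. If you need them and they are scarce, preregister a secondary analysis that divides each direction's amplitude in that crossing by its standard deviation across aligned participants before tracking, favoring weak but consistent orientations. This is untested with multi-tissue CSD, so check the routes against tracer anatomy and report both versions.

Before preregistering, scan 10 to 15 people twice, since poor reliability depresses heritability estimates. Make branches with an intraclass correlation above about 0.7 primary, and the rest exploratory. Finally, freeze the software in a container, and scan co-twins close together so that upgrades never split a pair.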